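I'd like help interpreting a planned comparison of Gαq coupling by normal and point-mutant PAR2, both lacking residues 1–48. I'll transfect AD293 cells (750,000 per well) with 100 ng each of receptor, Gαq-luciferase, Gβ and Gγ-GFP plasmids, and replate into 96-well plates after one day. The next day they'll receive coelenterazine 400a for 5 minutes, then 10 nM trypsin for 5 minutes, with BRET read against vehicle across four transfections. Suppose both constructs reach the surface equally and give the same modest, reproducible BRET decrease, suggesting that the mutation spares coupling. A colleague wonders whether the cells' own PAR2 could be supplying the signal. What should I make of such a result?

Trypsin activates PAR2 by cutting after Arg36, exposing the tethered ligand SLIGKV at residues 37–42. Deleting residues 1–48 removes both, so neither construct can respond in the normal way, however well it reaches the surface.

Your colleague is probably right. HEK293-derived cells carry native PAR2, which 10 nM trypsin can activate and which can couple to your sensor. That would give the same modest decrease with either construct, so the result says nothing about the mutation.

Run sensor-only cells, which I expect to respond similarly. Then compare the constructs using graded SLIGKV-NH2 in PAR2-knockout cells, since the peptide also activates native receptor. To keep trypsin, use full-length constructs in that background.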